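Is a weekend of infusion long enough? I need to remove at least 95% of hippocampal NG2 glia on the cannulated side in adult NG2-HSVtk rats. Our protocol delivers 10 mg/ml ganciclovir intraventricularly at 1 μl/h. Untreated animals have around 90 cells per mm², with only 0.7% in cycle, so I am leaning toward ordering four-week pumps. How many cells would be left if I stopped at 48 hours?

Expect fewer than one cell per mm². Two days should meet your target.

Your 0.7% stops applying once killing begins. Neighbors of dead NG2 glia enter division to fill the gaps, which makes them sensitive to ganciclovir too. Under constant delivery, this appears to sweep through virtually the entire population, so any estimate anchored to resting turnover leaves far too many alive.

Your daily dose is 10 mg/ml × 1 μl/h × 24 = 240 μg. At that level, plan on losing roughly 85% in one day and over 99% in two. Baseline times surviving fraction gives less than 90 × 0.01 = 0.9 cells per mm². Collect promptly, as this does not predict what happens after withdrawal.

Not every lab gets such depletion, so pilot it. Score NG2/Olig2 double-positive cells by hemisphere, confirm that Olig2-only cells have not risen, and give BrdU to look for recruitment. Include drug-treated wild types, and examine pericyte coverage and barrier leakage. Be prepared for inflammation and heavy neuronal loss as well.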